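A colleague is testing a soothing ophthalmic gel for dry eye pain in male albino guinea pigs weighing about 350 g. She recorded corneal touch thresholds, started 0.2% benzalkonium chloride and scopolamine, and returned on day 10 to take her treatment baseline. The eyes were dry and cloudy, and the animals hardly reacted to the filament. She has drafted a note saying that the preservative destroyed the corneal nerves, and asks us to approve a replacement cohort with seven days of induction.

Writing off a numb cohort and shortening induction seems sensible, but it treats a passing stage as the final outcome. Around day 10, this regimen causes epithelial defects, edema and sometimes ulcers, and the acute injury probably explains the weak responses. By day 21, on identical dosing, the edema and ulcers have mostly healed and the cornea is hypersensitive. A seven-day induction would put her treatment period across both phases. She should keep the cohort, welfare permitting, and proceed as follows.

1. Retain the pre-induction readings and follow saline controls in parallel.
2. Continue 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily.
3. Get a veterinary examination now, with ongoing monitoring and humane endpoints, because individual ulcers may deepen. Do not assign groups yet.
4. Take the baseline on day 21. Count spontaneous blinks and measure eyelid opening before any contact. Start the Cochet-Bonnet filament at 60 mm and shorten it by 5 mm until two of three touches cause blinking. Longer lengths mean greater sensitivity, and she should expect roughly 50 mm against a normal 25–30 mm.
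5. Randomize when edema and ulcers have largely resolved, staining and low tear output persist, and sensitivity exceeds that of controls. Failing that, reassess welfare and test again later.
6. Give gel or vehicle from day 22 through day 35, continuing both inducing agents.
7. Compare groups on the same days, checking that vehicle animals remain hypersensitive. Their readings may approach the instrument's 60 mm limit. Credit the gel only for movement toward normal without corneal deterioration, since damage also dulls sensation.

This schedule rests on sparse evidence from one laboratory, and the numb phase has not been quantified. Day 21 is a reasonable starting point, though perhaps not the earliest, so her own examinations should decide readiness.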